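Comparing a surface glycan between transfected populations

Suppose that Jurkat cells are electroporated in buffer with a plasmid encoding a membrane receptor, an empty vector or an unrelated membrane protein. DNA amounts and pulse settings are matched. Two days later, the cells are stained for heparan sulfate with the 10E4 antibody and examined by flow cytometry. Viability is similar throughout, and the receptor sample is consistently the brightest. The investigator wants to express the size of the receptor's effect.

Such data arise as antibody binds the heparan sulfate exposed on each cell, so they reflect anything that delivery has removed. When DNA is delivered with polyethylenimine (PEI), the polymer drives proteoglycan internalization, and a protein that slows this loss can seem to raise resting levels. These cells were electroporated and never encountered PEI, so the usual comparison applies. Subtract background from each live-cell median, divide the receptor value by the empty-vector value, and report that ratio with a confidence interval across independent electroporations, alongside the ratio for the unrelated protein.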